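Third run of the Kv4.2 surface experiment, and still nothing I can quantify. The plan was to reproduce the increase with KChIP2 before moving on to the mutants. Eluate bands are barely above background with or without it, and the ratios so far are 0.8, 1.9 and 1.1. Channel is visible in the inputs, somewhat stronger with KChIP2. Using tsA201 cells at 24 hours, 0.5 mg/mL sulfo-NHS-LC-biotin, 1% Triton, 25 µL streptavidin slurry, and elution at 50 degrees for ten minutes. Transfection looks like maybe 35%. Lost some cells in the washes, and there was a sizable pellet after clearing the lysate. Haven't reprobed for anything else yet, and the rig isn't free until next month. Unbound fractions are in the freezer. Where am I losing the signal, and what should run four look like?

My best bet is that the channel is still on the beads. LC-biotin isn't cleavable, and 50°C releases little from streptavidin. Poor solubilization comes next, then cell loss.

Before repeating, blot equivalent amounts of input, unbound and any remaining eluate with streptavidin-HRP. Depletion from the unbound with little in the eluate means failed elution, no depletion means poor capture, and little input signal means poor labeling or extraction.

For run four:

1. Use poly-lysine-coated 60 mm dishes and harvest at 48 hours, washing gently with cold PBS containing calcium and magnesium.
2. Label with fresh sulfo-NHS-SS-biotin at 1 mg/mL, pH 8, for 30 minutes on ice. Quench with 100 mM glycine.
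3. Lyse for 45 minutes in 1% Triton, 0.5% deoxycholate and 0.1% SDS with protease inhibitors. Blot the pellet too, though its bulk may just be nuclei.
4. Bind about 500 µg protein to 50 µL slurry for two hours at 4°C.
5. Elute in SDS sample buffer with fresh 100 mM DTT at 50°C for 30 minutes. If you only have LC-biotin, try 95°C for five minutes with 3 mM free biotin, accepting some aggregation risk.

Probe for transferrin receptor and GAPDH, and report both surface and surface/total Kv4.2, since KChIP2 also raises total. If the receptor recovers well but Kv4.2 doesn't, your construct could still be at the surface with too few accessible lysines to label well. In that case, switch to staining an extracellular tag, or quantify confocal colocalization with a plasma membrane marker and confirm by fractionation.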